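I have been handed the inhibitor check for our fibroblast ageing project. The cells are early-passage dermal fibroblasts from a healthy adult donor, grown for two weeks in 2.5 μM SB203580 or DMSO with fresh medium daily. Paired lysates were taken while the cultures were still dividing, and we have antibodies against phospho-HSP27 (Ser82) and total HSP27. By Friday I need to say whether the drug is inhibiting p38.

Will these antibodies answer the question? p38 activates MK2, and MK2 phosphorylates HSP27, so they will as long as the Ser82 signal depends on that route. The exception I remember is Rothmund–Thomson fibroblasts kept in SB203580, where the signal can persist although p38 is blocked. With those cells I would look for loss of the upper, activated band on a total MK2 blot.

But my donor is healthy, and there is no patient strain in this experiment. In young normal fibroblasts, phospho-HSP27 falls under this treatment, so the usual blot is appropriate.

I will load equal amounts of the DMSO and drug lysates side by side and probe for phosphorylated and total HSP27. The resting signal may be faint, so I need an exposure that shows the DMSO band clearly without saturating it. Then I will divide the phospho signal by the total in each lane. If that ratio is consistently lower with the drug, I will report on Friday that p38 is inhibited.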